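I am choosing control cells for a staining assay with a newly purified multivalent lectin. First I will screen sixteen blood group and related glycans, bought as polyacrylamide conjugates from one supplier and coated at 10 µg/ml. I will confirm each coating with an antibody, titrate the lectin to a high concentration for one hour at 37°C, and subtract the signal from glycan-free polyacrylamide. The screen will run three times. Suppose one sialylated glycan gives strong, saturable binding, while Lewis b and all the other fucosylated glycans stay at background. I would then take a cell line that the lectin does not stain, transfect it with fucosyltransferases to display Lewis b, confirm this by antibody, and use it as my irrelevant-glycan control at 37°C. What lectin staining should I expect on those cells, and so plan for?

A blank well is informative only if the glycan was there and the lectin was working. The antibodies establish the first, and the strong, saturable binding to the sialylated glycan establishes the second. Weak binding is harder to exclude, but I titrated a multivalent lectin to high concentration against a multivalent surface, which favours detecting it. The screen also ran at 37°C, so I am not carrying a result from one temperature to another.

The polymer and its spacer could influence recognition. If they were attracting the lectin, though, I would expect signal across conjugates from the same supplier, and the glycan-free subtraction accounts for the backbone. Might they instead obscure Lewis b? None of my controls excludes that. The antibody is a different protein, which may approach from another side and hold on with a single strong contact. The lectin may need several suitably spaced copies, or inner sugars that the synthetic spacer replaces. Its binding to the sialylated conjugate does not show that a different, perhaps weaker, ligand would work on the same support. Repeating the screen or adding more lectin leaves the presentation unchanged, so what I have established is only that it does not detectably bind this Lewis b conjugate at 37°C.

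A membrane offers mobile glycans on natural inner chains, at a different density, and the fucosyltransferases will make related structures too. Real staining is therefore a possibility I must plan for, although I cannot predict whether it will occur or how strong it would be. I will first compare the antibody-confirmed Lewis b cells with mock-transfected cells, using my working lectin concentration at 37°C. Extra staining on the transfectants would suggest recognition that the plate missed and would disqualify them. Only if they stay at the mock-transfected level will I call them an irrelevant-glycan control.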